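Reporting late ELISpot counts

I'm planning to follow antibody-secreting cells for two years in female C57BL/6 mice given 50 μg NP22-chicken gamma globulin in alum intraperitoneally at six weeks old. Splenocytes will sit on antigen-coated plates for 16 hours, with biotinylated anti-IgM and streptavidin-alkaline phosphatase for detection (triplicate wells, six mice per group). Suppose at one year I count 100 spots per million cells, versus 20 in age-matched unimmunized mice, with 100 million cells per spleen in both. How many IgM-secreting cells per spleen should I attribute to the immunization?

Let's start with what a spot represents: a cell that secreted enough antigen-binding IgM during the incubation to be detected. With 100 million cells per spleen, 100 spots per million gives us 10,000 such cells in an immunized mouse, and 20 per million gives us 2,000 in a control.

We should ask whether natural IgM could explain the difference, since a pentamer can bind a densely coated plate even with weak individual sites, and this background can rise with age. But our controls are age-matched and assayed in the same way, so that is what their 20 spots measure. To explain the excess nonspecifically, the injection would have to keep unrelated IgM secretors elevated fivefold for a whole year, which is unlikely after one dose of alum. Nor is 16 hours on the plate enough to generate many secretors from resting memory cells, as that takes days of stimulation.

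We might also wonder whether such persistence is peculiar to a heavily haptenated protein. Having 22 NP groups per carrier could favour recruitment of low-affinity IgM cells, so the size of the response may differ with a natural antigen. However, we are asking what this particular immunization did. Any cells induced because of its hapten density still belong in our count, so this changes nothing in the calculation.

So we subtract 20 from 100 to get 80 per million, then multiply by 100. We can attribute about 8,000 antigen-binding IgM-secreting cells per spleen to the immunization at one year, with the total standing fivefold above background. That counts the cells secreting at that time, whether they are individually long-lived or have been replenished.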